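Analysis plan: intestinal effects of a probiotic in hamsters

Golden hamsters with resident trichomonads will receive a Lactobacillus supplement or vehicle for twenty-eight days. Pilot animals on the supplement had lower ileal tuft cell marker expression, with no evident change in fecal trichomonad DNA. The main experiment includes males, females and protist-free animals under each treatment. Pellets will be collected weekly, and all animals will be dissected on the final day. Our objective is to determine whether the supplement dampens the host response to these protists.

The primary measure of colonization will be trichomonad ribosomal DNA copies per gram of cecal contents. Pellets will serve to confirm carriage, because stable shedding can conceal a shrinking cecal population and make a reduced stimulus resemble immune suppression. We will not adjust for ileal protist DNA, which is detected unreliably, or cecal succinate, which may remain elevated when tuft responses fall.

Approximately 150 mg of each sample will be bead-beaten, held at 95°C for five minutes and bead-beaten again. Amplicon standards will descend from 10⁷ copies, with copies/µL calculated as (ng/µL × 6.022 × 10¹⁴)/(660 × length in base pairs).

Among colonized animals, we will model tuft expression on cecal burden, treatment and sex. Lower burden with a common regression line will be reported as a weaker response associated with reduced colonization. Only a treatment gap at comparable burdens will prompt experiments on suppression.

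This reasoning comes from sparse correlational evidence in mice. We will check its relevance to hamsters by plotting expression against cecal and fecal copies separately.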